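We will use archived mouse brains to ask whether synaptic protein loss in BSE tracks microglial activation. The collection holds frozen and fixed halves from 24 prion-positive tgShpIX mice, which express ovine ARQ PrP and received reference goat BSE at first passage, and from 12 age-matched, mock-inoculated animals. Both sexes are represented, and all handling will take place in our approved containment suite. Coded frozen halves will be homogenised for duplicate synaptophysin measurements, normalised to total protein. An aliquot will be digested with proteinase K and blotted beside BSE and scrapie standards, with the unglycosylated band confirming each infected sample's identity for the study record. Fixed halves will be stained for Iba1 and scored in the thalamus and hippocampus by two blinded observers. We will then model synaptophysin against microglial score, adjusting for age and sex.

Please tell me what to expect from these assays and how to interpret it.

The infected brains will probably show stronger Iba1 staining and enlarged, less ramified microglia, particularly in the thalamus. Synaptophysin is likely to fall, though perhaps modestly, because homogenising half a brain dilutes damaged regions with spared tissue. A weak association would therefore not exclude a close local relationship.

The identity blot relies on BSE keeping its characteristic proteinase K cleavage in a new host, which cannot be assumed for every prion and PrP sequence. So before one band decides a sample's identity, it is worth asking how uniformly known BSE behaves in this particular line. No argument from PrP sequence could supply the answer, which emerged only from inoculating these mice and typing them individually. Most tgShpIX brains given goat BSE show the usual 19 kDa unglycosylated band, but a minority can run at 21 kDa, like classical scrapie. How often is poorly established, and the cause is unproven.

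You should therefore be prepared for a few high bands, which you will see by reading every lane separately against both standards. On their own, they would not show that a brain was mislabelled or contaminated. I would enter band size and glycoform pattern as observations, take identity from the documented inoculum, and retain those animals, checking whether omitting them changes the conclusion. Fit the model within the infected group, using the mocks as a baseline, because two separate clusters could mimic a relationship. Falling synaptophysin with rising Iba1 would then support an association.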